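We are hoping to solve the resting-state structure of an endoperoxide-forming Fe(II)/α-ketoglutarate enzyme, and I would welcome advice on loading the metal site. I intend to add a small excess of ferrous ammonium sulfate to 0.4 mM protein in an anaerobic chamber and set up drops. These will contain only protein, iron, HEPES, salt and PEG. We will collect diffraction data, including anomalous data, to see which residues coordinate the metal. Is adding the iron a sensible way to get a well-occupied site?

Yes, add it. Extra iron is a concern when an enzyme of this kind is turning over and you want to identify its product. NvfI, for instance, gives a hemiacetal isomer in place of its endoperoxide when assayed with 100 µM FeSO₄. Your drops contain neither substrate nor α-ketoglutarate, so there is no product to make or misidentify. You need high occupancy, and relying on whatever metal survives purification could leave the site partly empty.

1. Degas the buffers and crystallisation solutions, and let them and the plasticware equilibrate in the chamber. Dissolved oxygen oxidises Fe(II), and the resulting Fe(III) readily precipitates near neutral pH.

2. Exchange the protein into deoxygenated HEPES and salt. Keep EDTA out, since it would compete for the metal.

3. Dissolve the ferrous ammonium sulfate in deoxygenated water just before use. A 20 mM stock is convenient.

4. Add about 1.5 equivalents, which is 0.6 mM for your protein, or roughly 3 µL of stock per 100 µL. Mix gently, leave it cold for about half an hour, and spin out any precipitate.

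5. Set up the drops inside the chamber. Include a few with iron and buffer but no protein, to help you recognise salt crystals.

6. Put a similar concentration of fresh Fe(II) in the deoxygenated cryoprotectant so that the metal does not wash out, and cool the crystals with as little exposure to air as possible.

7. Collect a full dataset, then anomalous data just above and below the iron K edge, near 7.1 keV. A peak that largely disappears below the edge identifies the metal as iron.

8. Refine the metal's occupancy, compare its B factor with those of its ligands, and inspect the coordination distances before assigning the residues.

Go ahead with the iron-loaded protein for your first trays.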